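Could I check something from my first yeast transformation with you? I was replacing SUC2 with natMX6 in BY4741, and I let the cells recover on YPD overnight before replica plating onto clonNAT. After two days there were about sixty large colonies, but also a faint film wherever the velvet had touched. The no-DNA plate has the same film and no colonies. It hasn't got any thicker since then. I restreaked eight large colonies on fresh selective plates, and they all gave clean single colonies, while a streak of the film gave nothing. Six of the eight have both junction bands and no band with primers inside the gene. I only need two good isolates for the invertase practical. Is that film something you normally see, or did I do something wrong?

Yes, that film is normal, and you did nothing wrong. The velvet transfers lots of untransformed cells from the overnight lawn, and they may divide a little before clonNAT stops them. Yours appears on the no-DNA plate, hasn't thickened and won't regrow, so the selection worked.

Six correct out of eight is a good result. Take two of those from the restreaked single colonies, grow them in YPD and freeze them in 15% glycerol at −80°C.

For the practical, include BY4741 as the positive control and shift washed cells to about 0.05% glucose for two hours before assaying. Glucose represses SUC2, so otherwise even the parent can look negative.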